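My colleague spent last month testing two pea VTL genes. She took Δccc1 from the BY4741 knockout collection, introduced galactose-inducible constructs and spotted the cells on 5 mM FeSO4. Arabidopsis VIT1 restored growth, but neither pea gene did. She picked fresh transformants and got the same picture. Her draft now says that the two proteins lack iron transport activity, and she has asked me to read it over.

Plates like hers can arise in two ways: the protein may move no iron, or it may move iron without producing visible growth in that particular yeast. The second is a real possibility here, because plant VTLs capable of partial rescue in DY150, a W303 derivative, can look inactive in BY4741. Her fresh colonies were still BY4741, and success with VIT1 does not guarantee that a weaker transporter would register.

My main request is that she obtain DY150 Δccc1 and its parent before changing any constructs. She should remake her empty-vector and VIT1 controls there, spot fivefold dilutions on galactose medium without uracil, with and without the iron, and judge the pea genes against the empty-vector mutant. Lower iron and checks of protein abundance and location should follow only if that fails too.

The strain effect is sparsely documented and unexplained, so rescue is not assured. Until she has looked, the draft should read: "Neither gene complemented Δccc1 in BY4741. This is inconclusive, as VTL complementation can vary with strain background."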